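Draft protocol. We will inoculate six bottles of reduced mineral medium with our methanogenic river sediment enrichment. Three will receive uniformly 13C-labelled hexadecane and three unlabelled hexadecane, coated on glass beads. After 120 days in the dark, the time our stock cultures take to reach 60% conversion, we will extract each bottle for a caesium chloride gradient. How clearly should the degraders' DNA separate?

Comments. The endpoint is inherited from the stock cultures, with nothing to show that it suits the experimental treatment. Such endpoints understate what slower systems can eventually do. In prion research, a schedule adapted from rapidly degenerating brain slices finds no neuron loss in normal slices, which suffer it many weeks later.

Here the labelled bottles may be the latecomers, so separation could be poor and active degraders could be reported as inactive. Methanogenic cultures can take an extra month or two on fully labelled hexadecane. The supporting evidence is slim and the reason unknown, but neither a reliable unlabelled history nor a small kinetic isotope effect excludes it. Please revise as follows.

1. Permit the labelled incubation to last up to 240 days.
2. Add substrate-free controls and monitor net methane, taking 12.25 moles per mole of hexadecane as complete conversion.
3. Harvest each treatment when it reaches 60%.
4. If dates must be set now, use days 108, 120 and 138 for unlabelled bottles, and days 126, 168 and 204 for labelled ones.
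5. Measure methane or remaining alkane before extraction, and assess heavy-fraction enrichment against the control nearest in conversion.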